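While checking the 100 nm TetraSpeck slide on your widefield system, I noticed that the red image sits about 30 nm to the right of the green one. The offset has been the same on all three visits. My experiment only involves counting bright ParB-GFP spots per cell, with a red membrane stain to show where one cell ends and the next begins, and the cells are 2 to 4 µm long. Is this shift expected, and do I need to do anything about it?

Yes, that shift is expected, and you don't need to correct it for counting spots per cell. Offsets of a few tens of nanometres between colours are normal on a widefield microscope. They come from slight chromatic aberration and small differences in the alignment of filters and dichroics. Getting the same value on three visits shows that the system is stable.

For scale, 30 nm is about 1% of your cell length, roughly a tenth of the width of a diffraction-limited spot, and less than half a pixel on a typical 100× setup. The count itself comes entirely from the green channel, so the shift cannot create, merge or remove spots. It only moves the outline very slightly, and even polar ParB foci should remain clearly assignable to their own cell.

Your counts will depend more on these choices:

- Use one rule for when a dividing cell becomes two, such as a complete septum in the membrane channel.
- Keep exposure and detection thresholds the same across samples, and check a few dozen cells by eye.
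- If spots fall outside the focal plane, take a short stack, such as three to five planes 200 to 300 nm apart.
- Remember that sister foci closer than about 250 nm will usually count as one.

Registration would become worthwhile if you later measured distances from foci to the membrane or colocalisation at the scale of tens of nanometres. Save the bead images in case you do, note the offset in your records, and carry on as planned.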